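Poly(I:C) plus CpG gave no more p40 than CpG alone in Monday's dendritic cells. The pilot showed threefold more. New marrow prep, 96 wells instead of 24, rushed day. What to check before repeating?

My first suspect is a missed or misdiluted poly(I:C) addition, given the rush and smaller volumes. Check the calculations and plate map, then assay saved supernatants for CXCL10 or IFN-β. No response to poly(I:C) alone points to the addition, the stock or unresponsive cells.

Also rerun p40 at several dilutions, since a saturated ELISA would hide synergy. If CpG alone really exceeded the pilot, check cells per well and per mL, because crowding could have pushed the response to its ceiling. For the new prep, check CD11c, MHC II and baseline CD86.

Repeat with one prep in both formats at matched density, using premixed stimuli, fresh poly(I:C), the pilot's timing and an extra, lower CpG dose. If both formats fail, try new marrow.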